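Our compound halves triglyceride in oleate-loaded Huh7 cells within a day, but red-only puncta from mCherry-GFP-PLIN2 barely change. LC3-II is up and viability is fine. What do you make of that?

My best bet is that the triglyceride is falling by a route other than lipophagy. Higher LC3-II can mean either more autophagosome formation or less clearance, and says nothing about the cargo. I'd consider these explanations, in order:

1. The cells are storing less. Reduced oleate uptake or esterification is especially likely if compound and oleate go in together. Load overnight, wash, then add compound. If the effect disappears, follow up with a labelled fatty acid pulse to measure uptake and incorporation into triglyceride.

2. Cytosolic lipolysis is faster, perhaps with more oxidation. Test whether ATGL knockdown or about 10 µM NG-497 restores triglyceride. Avoid atglistatin, which inhibits mouse ATGL but not the human enzyme.

3. The reporter is missing real lipophagy. PLIN2 can be stripped from droplets before engulfment, and overexpressing it protects them. Check that the compound lowers triglyceride in the reporter cells themselves, image live because fixation can restore GFP fluorescence, and normalize puncta to droplet area. Starvation is a reasonable positive control. Forcing droplets into lysosomes can also weaken acidification, leaving GFP unquenched. Your compound may not drive delivery that hard, but check by counting lipid-stained droplets enclosed by LAMP1 in z-stacks. More than with vehicle, still GFP-positive live, would suggest an undercount.

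The quickest way to separate these is one chase experiment. Load with 200 to 400 µM oleate overnight, wash, and collect a baseline sample. Give vehicle or compound, each alone, with NG-497, or with 1 µM lalistat 2 to block lysosomal lipase. Measure triglyceride per mg protein at 8 and 24 hours. No extra loss during the chase points to reduced storage, rescue by NG-497 to lipolysis, and rescue by lalistat to lysosomal breakdown. Rescue by both is possible, since the pathways can work in sequence. Follow up any lalistat rescue with ATG5 or ATG7 knockdown.

Alongside, blot LC3-II and p62 with and without 100 nM bafilomycin for the last 3 hours. LC3-II above the bafilomycin-only level supports induction. No further rise, with p62 accumulating, suggests blocked clearance, which is common with lipophilic amines.

If loss persists despite both lipase inhibitors, measure triglyceride and apoB in serum-free medium after about 6 hours. Huh7 cells secrete VLDL poorly, but lysosomes may expel undigested lipid by exocytosis, which both lalistat and the reporter would miss. If triglyceride rises without apoB, stain unpermeabilized cells for surface LAMP1 and test whether TRPML1 or SYT7 knockout stops the release.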